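Any entry requirement copied from the clearest examples risks shutting out real ones that look different. Electrophysiologists recognise proton currents partly by the voltage at which they reverse. In tiny, fragile cells, leak drags that voltage toward zero, so real currents would probably often fail. It works better to change the pH, add a blocker and see whether the current responds.

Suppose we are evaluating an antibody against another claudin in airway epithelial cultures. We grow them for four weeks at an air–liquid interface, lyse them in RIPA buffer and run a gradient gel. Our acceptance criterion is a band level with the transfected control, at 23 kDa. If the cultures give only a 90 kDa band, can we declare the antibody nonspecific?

We would be deciding identity from one number, which the surroundings can alter, and so rejecting the real thing whenever it shifts. Apparent mass is our reversal voltage, and we could discard a good antibody.

There is precedent. Claudin-23 runs near 32 kDa in transfected HeLa cells but near 130 kDa in T84 colonic cells, probably as an oligomer that withstands SDS. Many claudins do run as monomers, though, so our band remains undecided.

Transfected cells don't establish where the endogenous protein runs, so ask whether the band responds, using knockdown as your blocker. Image 15–250 kDa, comparing two independent knockdowns with an equally differentiated non-silencing control. If the band persists despite effective depletion, it is probably nonspecific. If it falls with both, accept it and report its observed mass.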